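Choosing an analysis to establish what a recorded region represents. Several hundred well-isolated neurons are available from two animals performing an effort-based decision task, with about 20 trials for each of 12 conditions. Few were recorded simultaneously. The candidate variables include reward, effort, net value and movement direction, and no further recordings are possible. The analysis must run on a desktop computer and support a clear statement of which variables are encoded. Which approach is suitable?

Use single-neuron regression with cross-validated model comparison. It needs no simultaneous recordings and runs easily on a desktop.

- Fit trial spike counts in one or two predefined windows, using a Poisson or negative binomial model with reward, effort and direction.
- Test each variable by dropping it, with about 1,000 permutations for significance. Report the fraction of neurons encoding it, with false discovery rate control, for each animal.
- Estimate net value from choices and fit it as a competing model. If it is a weighted sum of reward and effort, all three cannot be fitted together, so look for opposing reward and effort weights in the behavioral ratio.

Add pseudopopulation decoding if single-cell effects are weak, or demixed PCA for time courses in a fully crossed design. Clustering is better for asking whether neurons form distinct categories. Picking the variables that best match the clusters can undercount, because correlated ones such as reward and net value may merge.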